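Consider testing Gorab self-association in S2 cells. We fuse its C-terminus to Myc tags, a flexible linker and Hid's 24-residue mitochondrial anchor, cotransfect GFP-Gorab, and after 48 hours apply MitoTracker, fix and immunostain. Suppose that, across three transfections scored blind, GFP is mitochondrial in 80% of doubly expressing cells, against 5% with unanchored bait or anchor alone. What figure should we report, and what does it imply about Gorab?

A newly made bait molecule emerges into the cytosol and inserts its tail into the outer mitochondrial membrane, leaving Gorab facing outward on a flexible linker. Over 48 hours it has ample opportunity to meet GFP-Gorab, before or after insertion. The tether could restrict its folding or hide a binding surface, but that would reduce recruitment. It would be a serious concern after a negative result, whereas recruitment in 80% of cells shows that the relevant surface is available. At most, some association is being missed.

The bait might also retain its affinity for Golgi membranes and draw them against mitochondria, bringing GFP-Gorab along without any association between the two Gorab molecules. To account for the result, this would have to make the scattered Golgi puncta of S2 cells resemble the mitochondrial network in most cells. That is unlikely where GFP follows the mitochondrial outlines, and a Golgi stain would resolve any clumped cases. As for handling, the cell experiences only a short dye incubation before fixation arrests the distribution already established. The controls undergo the same steps, so dye stress or fixation cannot reasonably explain the difference.

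The figure to report is mitochondrial GFP-Gorab in 80% of doubly expressing cells, against 5% with unanchored bait or anchor alone, with cell counts and the values from each of the three transfections. That is a difference of 75 percentage points, and it needs no correction for the tether. It is strong evidence that Gorab self-associates in S2 cells, consistent with a coiled-coil protein forming dimers. The percentage describes cells showing recruitment, so it gives neither the fraction of Gorab molecules in complexes nor their affinity, and the assay alone does not establish stoichiometry or direct contact.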